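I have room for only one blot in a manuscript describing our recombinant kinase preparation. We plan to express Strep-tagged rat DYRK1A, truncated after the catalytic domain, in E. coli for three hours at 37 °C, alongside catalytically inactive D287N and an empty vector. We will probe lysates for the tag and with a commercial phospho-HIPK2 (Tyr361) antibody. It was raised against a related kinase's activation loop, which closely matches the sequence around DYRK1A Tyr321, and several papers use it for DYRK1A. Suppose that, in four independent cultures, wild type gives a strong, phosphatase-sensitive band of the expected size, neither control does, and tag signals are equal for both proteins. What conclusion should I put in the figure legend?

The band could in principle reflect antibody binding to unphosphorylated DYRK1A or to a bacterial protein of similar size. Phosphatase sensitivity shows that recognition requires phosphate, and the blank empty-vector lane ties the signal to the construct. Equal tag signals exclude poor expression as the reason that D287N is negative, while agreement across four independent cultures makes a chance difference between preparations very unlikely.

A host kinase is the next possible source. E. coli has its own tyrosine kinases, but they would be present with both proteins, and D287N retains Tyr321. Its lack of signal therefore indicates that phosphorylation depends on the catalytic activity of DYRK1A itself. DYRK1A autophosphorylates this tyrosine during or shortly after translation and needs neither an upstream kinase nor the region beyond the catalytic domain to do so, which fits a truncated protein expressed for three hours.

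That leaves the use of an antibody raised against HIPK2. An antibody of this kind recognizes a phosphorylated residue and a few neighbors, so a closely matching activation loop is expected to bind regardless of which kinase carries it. Binding the intended site, however, does not exclude binding others. Would any lane look different if the antibody also recognized another phosphotyrosine on DYRK1A? D287N loses autophosphorylation at every position, phosphatase strips every position, and the empty vector supplies no DYRK1A at all. The pattern would be identical in all four cultures. Earlier use of the antibody does not separate these possibilities either. Tyr321 is very probably phosphorylated, but that belief comes from prior knowledge of the enzyme. Assigning this band would require its loss in a Y321F mutant that still autophosphorylates elsewhere, while mass spectrometry could establish the modification directly.

The blot can go in as planned, with high confidence in a narrower legend: “Recombinant DYRK1A autophosphorylates on tyrosine in E. coli. A phospho-HIPK2 (Tyr361) antibody detects a phosphatase-sensitive band with wild type, but not with equally expressed D287N or empty vector, in four independent cultures. The blot does not identify the phosphorylated residue.”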